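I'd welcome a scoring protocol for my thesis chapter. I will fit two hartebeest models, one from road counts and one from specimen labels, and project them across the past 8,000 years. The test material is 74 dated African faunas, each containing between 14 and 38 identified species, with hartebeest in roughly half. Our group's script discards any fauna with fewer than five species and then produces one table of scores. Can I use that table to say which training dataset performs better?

Run the script as it stands and use its single table.

Discarding species-poor faunas matters when it changes which sites get scored. For hartebeest hindcasts tested against Holocene African fossils, their removal lowers specificity, the true skill statistic (TSS) and AUC, and tends to raise presence-focused scores. Your poorest fauna, however, has 14 species. The five-species rule removes nothing, and neither would a minimum of ten, so your table already gives the unfiltered result.

Here is the protocol.

1. Fit both models with the same algorithm and climate predictors, so that the training dataset is what differs between them.

2. For each model, find the suitability threshold that maximises sensitivity plus specificity on modern data.

3. Project both models to your past time slices, and use those thresholds to classify cells as suitable or unsuitable.

4. Place each fauna in its grid cell and assign it to every slice that its dates overlap.

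5. Count the four outcomes for each model. A record with hartebeest is a true positive in a suitable cell and a false negative in an unsuitable one. A record without hartebeest is a false positive in a suitable cell and a true negative in an unsuitable one.

6. Calculate sensitivity as true positives divided by all records with hartebeest, and specificity as true negatives divided by all records without it. TSS is their sum minus one. Precision is true positives divided by all records predicted suitable.

7. Calculate AUC from the continuous suitability values, and give prevalence as the proportion of records containing hartebeest.

Put the road-count model and the specimen model side by side, scored on all 74 faunas, and base the chapter's comparison on that table.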